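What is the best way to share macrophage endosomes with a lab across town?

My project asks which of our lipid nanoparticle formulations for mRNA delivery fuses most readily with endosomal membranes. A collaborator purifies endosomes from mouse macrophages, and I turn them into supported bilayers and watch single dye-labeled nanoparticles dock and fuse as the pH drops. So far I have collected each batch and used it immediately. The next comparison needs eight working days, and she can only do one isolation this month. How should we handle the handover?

Best answer: Carry the tubes on wet ice and put them straight into a 4 °C refrigerator, away from any spot that freezes. Tell her beforehand, so that she doesn't helpfully snap-freeze the batch.

Dry ice and a −80 °C freezer may preserve the lipids and proteins, but you also need vesicles that spread properly. Once frozen, they can give uneven bilayers on which docking looks fine and fusion is lost. Good formulations would then appear useless.

Finish within a fortnight of isolation, preparing bilayers daily, and budget for losing about a quarter of the fusion activity. Run a dependable formulation on arrival and in every session, checking bilayer smoothness and the fraction of docked particles that fuse. Divide each candidate's fraction by that day's value for the standard.

This guidance comes from limited work with pseudovirions, and nanoparticles may behave differently. Your standard will show how fast the batch really ages. To learn whether freezing is an option later, freeze just one small portion and compare its appearance and fusion with the refrigerated stock.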